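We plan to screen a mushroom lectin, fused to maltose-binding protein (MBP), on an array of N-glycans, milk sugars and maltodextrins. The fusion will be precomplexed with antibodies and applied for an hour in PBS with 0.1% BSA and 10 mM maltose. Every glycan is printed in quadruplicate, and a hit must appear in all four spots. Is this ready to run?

Stray fluorescent specks are the usual concern, but requiring four positive spots deals with them. I am less sure about asking a dissolved competitor to keep a protein off a surface carrying ligands it prefers. Crowded ligands probably let clustered proteins hold on at several points, so a dose that saturates in solution can fall short.

Here maltose must keep antibody-linked MBP off the maltodextrins. Even at 10 mM, about 10,000 times its Kd, it can leave the tag on maltotriose and longer chains, and you would credit those spots to your lectin.

Switch to maltotriose, which binds MBP about six times more tightly. Preincubate for 15 minutes and bind in 10 mM, then use 1 mM in every wash, although the wash dose is less well established. Run equimolar MBP alone, detected identically, with and without maltotriose. Its maltodextrin signals should vanish with competitor. Accept only hits that are absent from that blocked control.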